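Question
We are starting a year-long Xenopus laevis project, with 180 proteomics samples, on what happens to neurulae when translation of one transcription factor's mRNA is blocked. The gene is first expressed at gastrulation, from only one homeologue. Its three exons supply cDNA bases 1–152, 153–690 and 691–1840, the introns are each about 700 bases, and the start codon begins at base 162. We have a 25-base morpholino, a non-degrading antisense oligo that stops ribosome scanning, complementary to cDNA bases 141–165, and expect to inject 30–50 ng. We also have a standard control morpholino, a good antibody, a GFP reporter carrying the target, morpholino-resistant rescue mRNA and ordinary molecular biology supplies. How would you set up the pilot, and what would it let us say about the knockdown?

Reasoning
The morpholino covers the start codon at 162–164, so it should block translation. Its target also crosses the first exon junction, with 12 bases in exon 1 and 13 in exon 2. The full site exists only after splicing, but morpholinos enter nuclei, where each half lies directly against a splice site in the pre-mRNA.

Such short matches would ordinarily be dismissed. However, 30–50 ng in roughly a microlitre gives several micromolar oligo, and the embryos develop at cool temperatures that favour pairing. Interference with splicing is therefore a credible risk, though probably not the main effect. Retaining intron 1 would probably just reduce protein by another route. Skipping exon 2 would remove both the start codon and half the target, leaving a resistant message that might initiate in exon 3. A truncated transcription factor could be active or dominant negative.

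The existing controls would not settle this. The reporter and rescue mRNA lack these introns, the standard morpholino lacks the half-sites, and the antibody might miss a shortened product. Escape through the other homeologue is unlikely because it is silent, and maternal protein is no concern for a gene first expressed at gastrulation. General toxicity remains possible, but titration and rescue already address it.

The pilot should compare uninjected, control-injected, knockdown and rescued siblings at about 15, 30 and 50 ng, scoring phenotype, reporter and endogenous protein. It should add RT-PCR from exon 1 to exon 3 on DNase-treated gastrula and neurula RNA, looking for products 538 bases shorter or about 700 longer and sequencing any found. Because the oligo does not degrade, it could also survive extraction and obstruct reverse transcription of the normal message, so uninjected lysate spiked with morpholino belongs alongside.

Protein loss with rescue and normally spliced, undiminished message would support a specific translation block, and the proteomics should proceed at the lowest dose meeting those conditions. Altered splicing would support only a knockdown of mixed mechanism, and would justify testing a replacement oligo well inside exon 1 before committing 180 samples.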